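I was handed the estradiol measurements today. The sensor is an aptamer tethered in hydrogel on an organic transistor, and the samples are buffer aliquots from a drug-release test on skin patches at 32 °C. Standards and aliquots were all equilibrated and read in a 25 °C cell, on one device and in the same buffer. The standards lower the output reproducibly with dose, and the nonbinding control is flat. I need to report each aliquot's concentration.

Everything was read at 25 °C, which is the detail that counts. A neutral molecule like estradiol signals by reshaping the aptamer, so I would worry about a lost or flipped response if the sensor were calibrated at one temperature and used at another. Here only the release test ran warmer, and the standards establish a clear response under the reading conditions. I will fit them as usual to S = Smax·c/(K + c), keeping the output change S negative, and convert unsaturated readings with c = K·S/(Smax − S).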